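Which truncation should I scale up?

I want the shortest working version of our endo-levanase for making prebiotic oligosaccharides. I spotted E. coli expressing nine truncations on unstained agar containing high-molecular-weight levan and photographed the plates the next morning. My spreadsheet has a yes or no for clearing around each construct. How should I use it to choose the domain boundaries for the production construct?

Rescore the plates before choosing boundaries, because your "no" group may contain active enzymes. Incomplete levan digestion can produce a turbid halo without any clearing, so you could mistake a dispensable region for an essential one.

Shortlist every construct whose surroundings are cloudier or clearer than an empty-vector control. Run melted agar plugs on thin-layer chromatography, looking for an oligosaccharide ladder missing from distant and control agar. That check matters because the visual pattern rests on a single enzyme and levan. Then take the shortest confirmed construct whose initial reducing-sugar release meets your needs.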